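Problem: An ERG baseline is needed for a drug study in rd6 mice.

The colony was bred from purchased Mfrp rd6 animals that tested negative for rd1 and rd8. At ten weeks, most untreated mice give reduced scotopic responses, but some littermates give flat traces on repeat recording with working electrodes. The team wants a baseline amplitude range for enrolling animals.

Check for Pde6b rd10 before setting any range. Purchased rd6 stock can carry it, and exon 7 rd1 assays miss it. Homozygotes lose the outer nuclear layer by six weeks, so their flat traces would drag the baseline down.

Amplify exon 13 from founders and recorded mice, and Sanger sequence c.1678C>T. On the coding strand, C is wild-type, C/T is a carrier, and T is homozygous. Rebuild the baseline using offspring of noncarriers. Scan litters by OCT at four and six weeks, since severe thinning or detachment can reveal untested mutations. How often rd10 occurs is unknown.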